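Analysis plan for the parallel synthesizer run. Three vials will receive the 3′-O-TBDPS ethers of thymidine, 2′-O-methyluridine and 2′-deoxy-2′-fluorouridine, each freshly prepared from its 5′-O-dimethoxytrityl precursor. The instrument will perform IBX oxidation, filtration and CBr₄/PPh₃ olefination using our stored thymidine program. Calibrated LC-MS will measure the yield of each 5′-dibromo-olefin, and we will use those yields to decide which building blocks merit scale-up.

These yields could wrongly eliminate both uridines. Unprotected, they can give mostly a polar dead-end product, possibly because uracil reacts with the 5′-aldehyde. We will therefore benzoylate their N3 positions before detritylation, using benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8 equivalents) in pyridine for 3–4 hours at room temperature. Thymidine needs no protection. After detritylating and confirming by NMR that the uridines lack an imide NH, we will run the program, expecting roughly 50% over oxidation and olefination. Mostly polar material will prompt a check for benzoyl loss before any substrate is rejected.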